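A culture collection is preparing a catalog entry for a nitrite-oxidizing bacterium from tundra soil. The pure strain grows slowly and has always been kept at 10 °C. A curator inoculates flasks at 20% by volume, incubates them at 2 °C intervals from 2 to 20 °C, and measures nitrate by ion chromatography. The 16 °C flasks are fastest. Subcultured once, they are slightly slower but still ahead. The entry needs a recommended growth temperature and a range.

**1. Does the subculture justify listing 16 °C?**

It does not. Each passage permits about log2(1/f) doublings, where f is the inoculum fraction, so these cells have doubled fewer than five times there. The slight slowdown could be noise, a settled rate or the beginning of a longer decline. Decline beyond a second passage can occur in a cold-adapted ammonia oxidizer, though evidence is sparse and this nitrite oxidizer needs its own test.

**2. What procedure would decide the matter?**

Propagate triplicates at 14, 16 and 18 °C, with 10 °C for comparison, through three or more passages. Keep the dilution and the nitrate concentration at transfer fixed. Each time, record final nitrate and the exponential-phase slope of ln(nitrate) against time, including carried-over nitrate. Eliminate temperatures where either measure keeps sinking relative to 10 °C, and continue if the pattern is uncertain. Recommend the fastest temperature that proves stable.

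**3. What does the range require?**

Its upper end must pass the same test, since temporary nitrate production can occur above the limit for sustained growth. For the lower end, set aside roughly a year. Confirm growth at both extremes with cell counts.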